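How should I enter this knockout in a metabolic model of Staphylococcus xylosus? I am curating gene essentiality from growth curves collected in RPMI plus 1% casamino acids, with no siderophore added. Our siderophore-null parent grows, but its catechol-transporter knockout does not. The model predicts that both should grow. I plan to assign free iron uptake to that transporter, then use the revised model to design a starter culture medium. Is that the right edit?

Hold that edit. Casamino acids can supply catechol-like iron carriers, so the transporter may be doing its usual job on a substrate missing from your model's medium. Assigning it free iron could make you design a medium that cannot support growth.

The carrier's identity and prevalence are uncertain, so check your lot. Grow both washed strains with and without casamino acids, each with and without about 20 µM FeCl₃. If the supplement favors the parent, iron closes the gap, and complementation restores growth, model an unidentified iron carrier supplied by the hydrolysate.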